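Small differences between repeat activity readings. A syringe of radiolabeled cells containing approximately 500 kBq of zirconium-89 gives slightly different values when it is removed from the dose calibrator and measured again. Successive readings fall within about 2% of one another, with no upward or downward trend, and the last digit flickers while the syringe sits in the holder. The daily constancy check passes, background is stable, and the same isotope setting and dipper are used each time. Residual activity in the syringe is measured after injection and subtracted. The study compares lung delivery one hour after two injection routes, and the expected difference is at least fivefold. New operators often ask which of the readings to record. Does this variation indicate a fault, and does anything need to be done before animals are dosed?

No, this is normal, and dosing can go ahead. At 500 kBq the chamber is measuring a small current, so electronic noise and slight changes in syringe position readily produce a flickering last digit and a 2% spread. The passing constancy check, stable background and lack of drift all point to a healthy instrument, and 2% is negligible beside a fivefold difference between routes.

For new operators, the useful thing is a fixed rule, so that nobody picks the reading they like best:

1. Check the zirconium-89 setting and the background, with other sources well away from the chamber.
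2. Seat the syringe in the dipper at the same depth and orientation each time, and let the display settle for about 10 to 15 seconds.
3. Record the first settled reading and the time, taking the middle value if the last digit flickers. Averaging three readings is also fine if everyone does it, but it isn't necessary here.
4. Measure the residual the same way, with the same needle and cap, and subtract it. It will look proportionally noisier because it is small, but that adds little error to the net dose.

Decay between repeat readings can be ignored, since the 78.4 hour half-life means a loss of under 1% an hour. It would only be worth investigating if readings began to drift steadily, repeats regularly differed by more than about 5%, or the background or constancy check changed. In that case, check the dipper and liner for contamination first, then repeat the measurement with the sealed check source.

The injection itself will contribute more variation than the calibrator. Cells settle within minutes and clumps lodge in the lung, so resuspend them gently just before dosing and keep the time in the syringe short and similar for both routes. Note any leakage or missed injection too, because the residual measurement won't reveal activity that left the syringe but went to the wrong place.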